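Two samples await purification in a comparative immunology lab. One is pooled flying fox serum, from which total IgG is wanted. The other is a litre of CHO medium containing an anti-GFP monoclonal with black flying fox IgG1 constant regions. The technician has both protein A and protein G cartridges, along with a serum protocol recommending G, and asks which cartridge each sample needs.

Capture depends on contact residues at the CH2–CH3 junction. Subclasses can differ there, so serum recovery reflects a blend of binding surfaces, while a monoclonal presents just one. It follows that serum preference cannot exclude a resin for the clone. Its subclass decides, or, if untested, its contacts compared with human IgG1.

Black flying fox IgG1 purifies on both, so use protein A, which typically elutes more gently, and keep G for the serum. Subclass mixture remains an unproven explanation and yields may differ, so check the monoclonal's flow-through for heavy chain.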